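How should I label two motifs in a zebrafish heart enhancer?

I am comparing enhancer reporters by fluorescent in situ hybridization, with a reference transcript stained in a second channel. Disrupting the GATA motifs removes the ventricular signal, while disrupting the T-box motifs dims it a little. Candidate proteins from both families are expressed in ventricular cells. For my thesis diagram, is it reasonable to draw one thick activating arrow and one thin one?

Hold off on both arrows until you have a reporter with both motif sets disrupted. You would get the same images if the T-box motifs recruited a strong repressor that the GATA motifs normally kept in check. Removing an already blocked repressor changes little, while removing its blocker switches the enhancer off.

Stain all four reporters in one batch and divide the ventricular signal by your reference. Avoid scaling each fish to its own maximum, which erases differences in level. Then calculate T-box mutant minus wild type, and double mutant minus GATA mutant.

If the first difference is around zero or slightly negative and the second is clearly positive, you have evidence of counter-repression. Draw a bar from the T-box motifs to the enhancer, and another from the GATA motifs onto that bar. The GATA motifs might also activate. Two positive differences would indicate an ordinary repressor opposing an activator. With no rescue, GATA activation remains plausible, though an untested repressor could be involved.

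Label the diagram with motifs until you have independent evidence of which proteins act there.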